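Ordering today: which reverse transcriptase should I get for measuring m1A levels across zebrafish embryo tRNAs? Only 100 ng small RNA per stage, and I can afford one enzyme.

Get Induro from NEB. It's a group II intron enzyme that reads through m1A in structured tRNAs and leaves mismatches you can count, whereas SuperScript III often stops there. TGIRT-III is a good substitute if your protocol is already built around it and you can find stock.

Your 100 ng is workable with a mim-tRNAseq protocol adapted for Induro. Ligate barcoded adapters and pool the stages before reverse transcription to cut losses and batch effects. Use a long incubation, such as overnight at 42 °C, and rehearse on adult RNA first.

Mismatch rates let you compare a site across stages. Absolute percentages or rankings between tRNAs need each site calibrated by LC-MS, since detection may differ between sites, or from a short standard, even with matching flanking bases. Add a carrier such as linear acrylamide to today's order if you have none, since precipitations can lose much of that input.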